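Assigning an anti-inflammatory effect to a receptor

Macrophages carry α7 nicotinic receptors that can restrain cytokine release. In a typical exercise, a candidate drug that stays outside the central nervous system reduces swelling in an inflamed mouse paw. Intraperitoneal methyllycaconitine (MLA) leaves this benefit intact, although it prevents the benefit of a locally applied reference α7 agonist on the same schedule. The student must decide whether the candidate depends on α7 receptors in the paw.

Rejecting this result for poor brain penetration would be a mistake. That concern applies to central targets, where systemic MLA may occupy under a fifth of receptors and a blocker with nearly complete measured occupancy, such as NS-6740, is preferable. Laboratories disagree about the shortfall, so check occupancy when studying the brain.

Paw receptors lie outside the blood-brain barrier, and the reference agonist control confirms their blockade. Keep MLA, check that it does not alter swelling alone, and compare the drug's benefit with and without it. An undiminished benefit argues against local α7 dependence.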